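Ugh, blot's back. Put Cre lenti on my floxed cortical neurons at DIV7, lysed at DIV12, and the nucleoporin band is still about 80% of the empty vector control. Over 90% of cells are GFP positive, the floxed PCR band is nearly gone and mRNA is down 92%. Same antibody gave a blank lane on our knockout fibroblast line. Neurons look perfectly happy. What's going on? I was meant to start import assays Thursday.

Your deletion worked, and the protein is most likely just outlasting it. Many nucleoporins, especially scaffold subunits, persist for weeks to months in assembled pores. Dividing fibroblasts dilute the old protein, but neurons can't, so 80% after five days is unsurprising. Your PCR, mRNA and knockout lane make poor recombination or a nonspecific band unlikely.

I wouldn't run Thursday as the knockout experiment, since normal import would tell you little. Use it to work out the assay on spare wells. Keep any remaining cultures going and blot at DIV21 and DIV28. Next time, transduce at DIV1 to 3, so the neurons add fewer pores before deletion, and sample weekly. Stain alongside mAb414 to see whether your protein is leaving the nuclear rim and whether pores remain.

If it barely falls by four weeks, you'll need to delete in dividing progenitors and then differentiate them, accepting possible developmental effects, or remove the protein directly with a degron tag. More virus or an shRNA won't help, because the message is already gone.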